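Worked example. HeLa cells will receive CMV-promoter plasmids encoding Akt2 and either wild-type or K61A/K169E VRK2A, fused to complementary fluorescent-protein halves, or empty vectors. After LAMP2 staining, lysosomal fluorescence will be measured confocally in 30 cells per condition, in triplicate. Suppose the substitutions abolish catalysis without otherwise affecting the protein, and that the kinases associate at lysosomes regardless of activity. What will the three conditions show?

Fluorescence appears when association of Akt2 and VRK2A brings the two fluorescent-protein halves together. Since association does not require catalysis, both VRK2A forms should support it. Lower mutant expression could dim the signal, but both constructs use the same promoter, and the substitutions are stipulated to leave folding and stability intact. Cell-to-cell differences in transfection will add scatter without favouring either form, and should largely average out across 30 cells in triplicate.

Wild-type and K61A/K169E VRK2A will therefore both give clear fluorescent puncta overlapping LAMP2, at similar intensities, while empty vectors will give only background. The lysosomal complex forms without VRK2A kinase activity.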